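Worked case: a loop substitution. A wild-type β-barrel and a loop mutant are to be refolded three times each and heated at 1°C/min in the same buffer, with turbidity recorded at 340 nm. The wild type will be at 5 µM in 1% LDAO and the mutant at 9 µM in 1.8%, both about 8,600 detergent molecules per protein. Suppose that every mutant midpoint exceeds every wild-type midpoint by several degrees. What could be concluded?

A lucky refolding is the first explanation most readers would consider, but consistent separation across independent preparations makes it unlikely.

The weakness is that the groups are matched on a quotient while its numerator and denominator both differ. A quotient is an adequate control only if the response depends on nothing else. Where each quantity has its own influence, scaling them together produces a systematic shift that every replicate repeats.

The mutant sample contains 1.8 times as much of both components. Added protein tends to lower a barrel's midpoint, but the accompanying LDAO can more than compensate. Surplus micelles may hinder contact between partly unfolded molecules, though that explanation is untested. The design therefore probably favours the mutant, and a neutral or mildly harmful substitution could be reported as protective.

No benefit can yet be assigned to the loop, because equal detergent-to-protein ratios do not give equal midpoints. For each protein, scan a fixed-detergent series of 5 to 25 µM in 1% LDAO, and a fixed-ratio series from 2.5 µM in 0.5% to 20 µM in 4%. Both are needed, since the first can slope downward while the second slopes upward. Examine the samples for folding and oligomers beforehand. Finally, compare the proteins under one shared condition, starting with 5 µM, 1% LDAO and 1°C/min, and credit the substitution only with the difference that remains.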